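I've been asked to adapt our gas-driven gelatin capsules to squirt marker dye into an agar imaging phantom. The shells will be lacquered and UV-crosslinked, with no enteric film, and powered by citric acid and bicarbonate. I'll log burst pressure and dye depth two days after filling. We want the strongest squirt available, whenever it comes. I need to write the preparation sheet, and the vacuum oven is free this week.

The missing enteric film is what catches my eye. In drug-free capsules of this type in simulated gut fluids, pre-dried acid makes pressure climb more slowly, and the outlet gives way at less than half the usual value. It probably softens during the extra time wet, though I can't exclude slow stretching under load. Either way, using that oven could cost me the force I want.

My sheet should therefore specify citric acid monohydrate as supplied, with assembly and foil sealing at 15–19% relative humidity. Storage will be at room temperature, and I'll forbid desiccant because gelatin goes brittle with it. I expect later bursts at about the fresh pressure, which suits a job with no timing requirement.

Can I be certain it will work? No. It holds for three days in the original setting, but dye and agar are new, and laboratory humidity affects performance. I'll compare a few dried-acid and undried-acid capsules made together, and check stored ones against fresh. For the main batch, I'm specifying undried acid and dry air.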